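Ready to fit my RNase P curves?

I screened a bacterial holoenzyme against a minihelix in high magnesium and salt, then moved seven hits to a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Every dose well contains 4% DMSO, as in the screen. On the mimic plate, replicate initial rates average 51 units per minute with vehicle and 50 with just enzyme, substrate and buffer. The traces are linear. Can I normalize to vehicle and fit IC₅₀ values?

Yes, go ahead and fit them.

Carrying DMSO over from a minihelix screen causes trouble when the new substrate and lower ion concentrations leave RNase P sensitive to the solvent. Tolerance can then be as low as 1–2%, and dividing by vehicle wells conceals the lost activity. However, your mimic plate already includes the comparison that would reveal this. The reaction runs at essentially the same speed with 4% DMSO as with none, using the very substrate and buffer of your curves. You have no reason to remake the stocks in PEG 200.

Subtract the enzyme-free background from each slope, then calculate percent activity as 100 × compound rate / vehicle rate. Plot that against log concentration and fit a four-parameter logistic curve, checking that your doses span the transition. Report the substrate, buffer and DMSO percentage with each IC₅₀, since the values may differ from those in the screening assay. As with any fluorescence hits, confirm inhibition on a denaturing gel and check whether the compounds bind the substrate RNA.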